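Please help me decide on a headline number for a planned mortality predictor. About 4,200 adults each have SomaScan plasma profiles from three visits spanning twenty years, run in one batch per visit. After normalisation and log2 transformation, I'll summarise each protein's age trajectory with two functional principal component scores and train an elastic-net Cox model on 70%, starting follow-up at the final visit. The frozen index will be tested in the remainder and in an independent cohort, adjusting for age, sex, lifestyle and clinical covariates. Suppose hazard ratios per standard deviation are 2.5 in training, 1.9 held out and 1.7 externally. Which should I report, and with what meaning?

The natural headline is the external hazard ratio of 1.7 per standard deviation. The 2.5 comes from the data used to choose the proteins and weights, so it is optimistic. The 1.9 is a fair internal estimate, but those participants share recruitment, sample handling and assay runs with the training set. A modest further decline in a new cohort is ordinary.

The feature that could undermine this is that each visit was assayed as its own batch, so a technical shift or a storage effect can look like change with age. To create a mortality association, though, that shift would have to differ between people who later die and people who survive. Here everyone contributes all three visits, and everyone at a given visit shares the batch. An offset therefore moves participants' trajectories in much the same way, while the Cox model depends on differences between them. Because people attend at different ages, some of the offset could enter the scores as a function of age, but you adjust for age. Follow-up also begins after the last sample, so survival time cannot determine which batches a person appears in. Remaining technical noise would tend to weaken the association, and a quirk of your runs would be unlikely to predict deaths in an independent cohort. Batch effects limit what you can say about the average shape of a protein's ageing curve, but that is not your headline claim.

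The external estimate holds. Report 1.7 with its 95% confidence interval, and give 1.9 as the internal validation. It means that, among people who survived to the final sampling, an index one standard deviation higher is associated with a 70% higher subsequent hazard of death at the same age, sex, lifestyle and clinical covariates.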